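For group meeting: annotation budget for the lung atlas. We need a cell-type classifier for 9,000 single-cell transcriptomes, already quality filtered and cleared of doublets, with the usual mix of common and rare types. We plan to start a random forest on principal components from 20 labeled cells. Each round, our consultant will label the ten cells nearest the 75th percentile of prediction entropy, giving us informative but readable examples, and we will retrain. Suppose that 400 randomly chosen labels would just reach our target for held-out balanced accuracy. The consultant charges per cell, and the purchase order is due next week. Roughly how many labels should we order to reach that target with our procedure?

It is tempting to discount the 400, since uncertainty sampling often beats random labeling. But this rule selects cells ranked about 2,250th in uncertainty out of 9,000, and I need to know what lives at that rank as training proceeds.

Early on, the forest is unsure about almost everything, so those cells should be useful. Noisy entropy estimates and redundancy within batches of ten will cost a little, but neither seems decisive. Once the common types are learned, however, the truly difficult cells will probably make up well under a quarter of the data. The 75th percentile will then fall among cells that are already classified correctly. The percentile chosen for readability also acts as a filter that keeps the most uncertain cells away from the consultant.

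That matters because balanced accuracy weights every type equally. A type at 2% abundance has about a two in three chance of being absent from the first 20 labels. If its cells look unfamiliar, they can sit above the selection band round after round, whereas 400 random labels would include about eight of them. Retraining will shuffle some into the band, but not dependably. Removing 400 cells barely shifts the ranking, either. Meanwhile, the main reason to avoid the highest entropies, that they are doublets or debris, has largely been dealt with.

I therefore expect this procedure to need more than 400 labels, and it may plateau below the target at any affordable number. I am fairly confident that budgeting for a saving is unsafe, though the size of the penalty depends on how the rare types separate.

I would order 400, billed as used, and change the rule to take the highest entropy cells, spread across clusters so that small populations get labeled. With that change, I would expect to reach the target within the order.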